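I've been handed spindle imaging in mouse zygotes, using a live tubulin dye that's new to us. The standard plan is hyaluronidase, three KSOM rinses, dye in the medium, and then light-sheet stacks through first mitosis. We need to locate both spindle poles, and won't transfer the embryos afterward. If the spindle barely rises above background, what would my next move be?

The probe is being offered to a cell that still has its outer envelope. Small size makes it tempting to rule the envelope out, yet being able to cross a layer doesn't guarantee labeling as well as without it.

My rinses leave the zona in place. For SPY555-DNA and SPY620-Actin, dissolving it in acid Tyrode's is reported to strengthen zygote labeling substantially. Since the cause is unknown, I can only suspect the same for a tubulin probe. But ignoring it could mean abandoning a usable dye, or raising its concentration until it perturbs the spindle.

I'd therefore try removal first. A few zygotes go into acid Tyrode's under continuous watch, come out as the zona vanishes, and pass gently through several KSOM drops. I'll stain them alongside intact siblings and compare background-subtracted spindle intensity at the same unsaturated settings. Unstained controls of both kinds should reveal any harm to division. If stripping helps, I'll do it before every staining and choose new exposures on stripped zygotes, as the old ones may saturate them.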